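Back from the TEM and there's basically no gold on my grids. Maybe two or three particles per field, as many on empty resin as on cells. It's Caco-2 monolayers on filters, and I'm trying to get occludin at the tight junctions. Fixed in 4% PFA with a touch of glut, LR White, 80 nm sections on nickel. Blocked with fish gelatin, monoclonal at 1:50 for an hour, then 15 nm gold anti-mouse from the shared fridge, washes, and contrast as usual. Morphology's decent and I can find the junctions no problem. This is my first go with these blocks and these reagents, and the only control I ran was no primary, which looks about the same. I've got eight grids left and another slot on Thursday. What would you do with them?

My best bet is that the monoclonal can't recognize occludin after fixation and embedding, with dead or mismatched gold next. Test both before spending grids.

1. Confirm the primary is mouse, dot it on nitrocellulose, block and add the gold. No pink spot means replace the conjugate.
2. Try immunofluorescence on semithin sections, with and without retrieval (Tris pH 9, 95°C, 10 minutes). Include rabbit polyclonals against occludin and ZO-1.
3. Use four grids for the best occludin condition, overnight at 4°C, split between 1:10 and 1:50. Quench with 50 mM glycine first and use fresh, species-matched 10 nm gold. Add one ZO-1 grid and one without primary, keeping two spare.

If nothing fluoresces, save the grids and re-embed without glutaraldehyde, or try Tokuyasu sections. Even success may mean only a few particles per junction.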